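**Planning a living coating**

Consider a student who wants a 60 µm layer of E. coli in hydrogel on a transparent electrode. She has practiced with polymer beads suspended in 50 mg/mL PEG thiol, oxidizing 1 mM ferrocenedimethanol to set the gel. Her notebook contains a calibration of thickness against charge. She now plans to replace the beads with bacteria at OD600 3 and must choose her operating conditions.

Her calibration is unlikely to survive the substitution. Charge counts the mediator oxidized at the electrode, whatever happens to it afterward. Inert beads leave that oxidant available to thiols, whereas living cells probably reduce some of it and return it for another round. This explanation is inferred, but it gives a useful qualitative rule:

crosslinking rate ∝ oxidant supply rate − competing consumption rate

With E. coli, little gel grows below roughly 2 mM, even as the charge reaches values that would suffice at higher concentration. Diluting the culture to OD600 1 is no remedy, and extra voltage is unlikely to help.

The student should start again at 5 mM and +0.8 V, where one minute should give approximately her target. She can confirm this by confocal imaging of rinsed, fluorescently labeled gel. To locate her own minimum, she should vary duration at several concentrations with bacteria present and compare thickness and cell counts at equal charge. Only comfortably above that minimum does time become a useful control. Thickness then grows roughly with its square root and seldom passes 100 µm.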